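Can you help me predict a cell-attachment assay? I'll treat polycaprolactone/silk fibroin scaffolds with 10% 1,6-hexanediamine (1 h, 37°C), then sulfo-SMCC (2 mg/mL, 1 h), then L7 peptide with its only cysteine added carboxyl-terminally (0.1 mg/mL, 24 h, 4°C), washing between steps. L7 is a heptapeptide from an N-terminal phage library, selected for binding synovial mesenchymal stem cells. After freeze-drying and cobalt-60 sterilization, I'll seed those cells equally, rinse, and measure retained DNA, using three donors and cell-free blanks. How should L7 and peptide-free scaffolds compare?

The L7 scaffolds should retain more synovial mesenchymal stem cells, and so give more blank-corrected DNA, than the peptide-free scaffolds. The direction should be the same across donors, although the size of the gain will vary and cannot be predicted from the protocol alone.

Hexanediamine introduces primary amines onto the scaffold, the NHS ester of sulfo-SMCC reacts with them, and the exposed maleimide then captures the peptide's thiol. This leaves L7 covalently attached, so it stays in place through washing and seeding.

With only seven residues, it is natural to wonder whether tethering would hide the part that binds cells. That would be likely if coupling used a residue within the binding sequence or blocked an end that needed to be free. Here, the only thiol is on the added carboxyl-terminal cysteine. On the phage, L7 was also anchored through its carboxyl end with its amino terminus free, so your chemistry reproduces the orientation in which it was selected. The diamine and crosslinker also provide a short spacer from the surface. There is little reason to expect tethering to destroy its binding.

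The peptide-free scaffolds will still hold some cells, because fibroin and adsorbed proteins support attachment, so expect an increase over a real baseline. Subtract the matching cell-free blank from each scaffold type and compare the two within each donor. After a short attachment period, the extra DNA will reflect more cells captured and retained through the rinse.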